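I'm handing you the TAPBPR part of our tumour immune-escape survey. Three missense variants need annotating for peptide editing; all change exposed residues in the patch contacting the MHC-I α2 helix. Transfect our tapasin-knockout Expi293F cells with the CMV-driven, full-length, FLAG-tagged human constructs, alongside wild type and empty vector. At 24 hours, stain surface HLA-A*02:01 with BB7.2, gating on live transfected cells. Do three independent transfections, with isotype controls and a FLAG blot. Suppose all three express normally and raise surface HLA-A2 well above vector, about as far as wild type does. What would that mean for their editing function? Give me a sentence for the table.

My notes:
The table asks about peptide editing, while the measurement is how much HLA-A2 reaches the surface. Could the rise itself be misleading? Empty vector accounts for transfection stress and endogenous TAPBPR, and live gating with isotypes covers nonspecific staining. Three transfections and comparable FLAG bands make gross instability or a lucky replicate unlikely. I'd accept the rescue as real.

What does rescue require, though? Without tapasin, much HLA-A2 is poorly loaded and held back or degraded. Abundant TAPBPR can stabilise those molecules long enough for them to acquire a peptide and leave. That could happen through chaperoning, with little catalysed replacement of weak peptides by strong ones. BB7.2 recognises folded A2 with a wide range of peptides, so an edited and a poorly edited repertoire could stain equally brightly. Better peptides do lengthen surface residence, but total staining can't separate that from increased export.

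Dose weakens the inference further. CMV-driven expression probably supplies far more TAPBPR than a tumour makes, and rescue may level off once A2 or peptide supply becomes limiting. A variant with substantially weaker binding could then match wild type. Equal bands on the blot wouldn't exclude this, since every construct could be in excess.

Does the position of the substitutions save the argument? Because they contact the α2 helix, rescue suggests that none abolishes engagement. But that contact also helps hold the groove open for peptide release, so these are plausible places to lose editing while keeping enough binding to chaperone. That leaves no grounds for calling them either neutral or defective.

I'm confident this result would leave editing unresolved, although the variants may well be normal. Settling it would take a direct peptide-exchange measurement at limiting TAPBPR, but an accurate annotation needs no extra experiment. My entry would read: “All three variants express normally and restore surface HLA-A*02:01 comparably to wild type when overexpressed in tapasin-knockout cells, consistent with retained chaperone activity; peptide-editing function was not determined.”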